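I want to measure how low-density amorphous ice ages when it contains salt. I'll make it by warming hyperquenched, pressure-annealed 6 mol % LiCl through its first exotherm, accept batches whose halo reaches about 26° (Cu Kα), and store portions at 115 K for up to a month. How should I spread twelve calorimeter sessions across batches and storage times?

Best answer: The whole schedule rests on an acceptance test that recognises a material by its final appearance. A squeezed glass drifting back to its ordinary structure can end up looking much like one that has changed phase.

At your concentration, the exotherm and the 26° halo can both come from relaxation, probably because the salty glass unfreezes near water's transformation temperature. Every batch could pass, and you would publish a concentrated solution's ageing rates under the name of low-density ice. Not all labs find the same concentration limit, so test your own preparation.

Give the first three sessions to pure water, a concentrated reference and your sample. Starting from the dense glass, scan at 30 K/min just past the exotherm without crystallizing it, anneal for half an hour near 128 K, cool and rescan. Two distinct glass transitions, the first near 120 K, support polyamorphism. The same large one near 140 K both times, like the reference's, points to relaxation. Your stored portions can't decide this, because a large 140 K step in the expanded state is compatible with either. Confirm with diffraction at roughly 2 K intervals through the change. If the lower transition is missing, reduce the salt and verify that it returns before dividing the remaining sessions among storage times.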